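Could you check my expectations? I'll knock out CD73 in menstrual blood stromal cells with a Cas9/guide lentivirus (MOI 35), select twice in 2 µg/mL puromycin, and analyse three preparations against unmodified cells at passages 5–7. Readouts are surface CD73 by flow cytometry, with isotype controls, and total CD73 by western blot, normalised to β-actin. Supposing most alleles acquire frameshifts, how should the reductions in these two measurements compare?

I start from the protein: CD73 reaches the surface through a C-terminal GPI anchor. A frameshift upstream removes the anchor signal and usually triggers decay of the message, so both surface and full-length protein should disappear. A retained fragment or in-frame mutant could show on the blot alone, but it would have to be abundant and stable to separate the readouts much, which is unlikely with mostly frameshifted alleles.

Next I wonder what the handling does. Only the edited cells meet virus and puromycin, and that stress could alter cell size, actin or CD73 expression. But puromycin's effect on translation ends after washout, and lingering changes should be small beside the loss of most functional alleles. Expansion also dilutes pre-existing CD73, provided that the cells have divided several times since editing.

Detachment is the step that could affect flow alone, since trypsin can clip surface epitopes. CD73 routinely stains brightly on briefly trypsinised stromal cells, however, and a similar fractional loss in both groups would cancel in the ratio.

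I therefore expect both measurements to fall substantially and by about the same proportion. If 80% of alleles are disrupted, each should drop to roughly 20% of the unmodified level. Compare the blot, within its linear range, with background-subtracted mean fluorescence across all live cells, because both are population averages. The percentage of positive cells may fall less, as cells with one working allele still stain, and the median may fall more once most cells are negative.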